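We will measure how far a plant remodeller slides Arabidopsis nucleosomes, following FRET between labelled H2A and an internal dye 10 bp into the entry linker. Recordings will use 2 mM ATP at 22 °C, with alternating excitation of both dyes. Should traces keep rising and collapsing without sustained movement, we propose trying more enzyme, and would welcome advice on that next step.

Blinking is the obvious worry, but alternating excitation will let you exclude dark dyes. My concern is that the reporter must pass through a close-fitting interface. An attachment can change how its carrier behaves, by blocking contacts or adding new ones. Immunologists meet this when a peptide coupled to a targeting antibody binds cells itself, redirecting the conjugate.

Your dye might instead obstruct the DNA's entry into the core, making a capable motor look as though it keeps giving up. More enzyme would leave that obstacle in place. Findings vary between laboratories, and for your plant system this is only a suspicion.

Make the fallback a test of whether the dye causes abortive sliding. Compare the exact construct with unlabelled and exit-labelled versions on native gels, matching linkers and conditions. If it shifts less completely, measure productive steps with the exit dye, keeping the entry linker long. Also record enzyme without ATP and with a non-hydrolysable analogue, since binding can supply roughly half the rise and just as many collapses. Assign only the excess to hydrolysis.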